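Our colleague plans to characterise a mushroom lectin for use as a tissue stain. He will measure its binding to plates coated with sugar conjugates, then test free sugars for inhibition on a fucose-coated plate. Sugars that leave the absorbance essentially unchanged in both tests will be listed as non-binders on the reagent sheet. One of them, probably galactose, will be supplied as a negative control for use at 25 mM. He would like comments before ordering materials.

The plates will show which conjugates the lectin binds and which sugars block its fucose sites. They cannot establish the non-binder list or the control. A sugar can use a separate pocket that cannot accommodate its linker, and so escape both tests. Galactose does this in another fucose-binding lectin, PHL, where its affinity is close to that of fucose. How often other lectins do so is unsettled, and poor inhibition won't distinguish a hidden ligand from a weak one.

He should add isothermal titration calorimetry for every sugar he means to list.

First, he should dialyse the lectin and dissolve the sugars in the dialysis buffer, since mismatched solutions produce heat of their own. A workable run uses 50 µM lectin and twenty 2 µL injections of 20–50 mM sugar at 25°C. Fucose goes first as the positive control, and each sugar needs a run into buffer alone for subtraction.

Next, he should fit the corrected heats, adjusting concentrations so that the titration ends severalfold above Kd. If the curve is too shallow to give a stoichiometry, he should fix several plausible values and confirm that Kd is nearly unchanged.

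Any flat run needs repeating at a second temperature, because binding can be almost heatless. Two flat runs justify "no detectable binding" over the concentrations reached. The sugar is diluted in the cell, so the proposed control will need a stronger syringe solution to cover 25 mM.

Last, he should calculate the control's occupancy as [sugar]/(Kd + [sugar]). His high dose makes this decisive, since at 25 mM even a Kd of 50 mM fills a third of the sites. If galactose shows negligible occupancy or no detectable binding through that range, it can go in the kit. If occupancy is appreciable, he should list it as a ligand and supply another sugar.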